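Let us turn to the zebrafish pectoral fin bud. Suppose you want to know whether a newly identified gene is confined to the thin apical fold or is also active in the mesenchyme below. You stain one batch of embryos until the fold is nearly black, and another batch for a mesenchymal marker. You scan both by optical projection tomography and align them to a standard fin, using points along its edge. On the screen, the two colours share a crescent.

That crescent is what you should expect even if the gene never leaves the fold. Alignment relies on the tissue's own fluorescence, and black precipitate blocks it. The edge you needed for your points has disappeared.

Many people predict that points placed too deep will drive the fold's signal outward and leave an empty strip. The error actually runs inward, carrying epithelial signal into the tissue below. Blur and poor landmarks probably both play a part.

So change the detection. Use a peroxidase-linked antibody with fluorescent tyramide, and keep glutaraldehyde out of those embryos. Fit the warp to the visible anatomy, inspect it, and only then carry the signal across. Put two markers known to lie on opposite sides of the boundary through the same procedure. However deeply they overlap, that is a depth you cannot interpret.

You need this control because the evidence for improvement is qualitative and comes from limb buds. Even fluorescent maps cannot reliably separate layers that touch. To settle where your gene is, section the fin and look.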